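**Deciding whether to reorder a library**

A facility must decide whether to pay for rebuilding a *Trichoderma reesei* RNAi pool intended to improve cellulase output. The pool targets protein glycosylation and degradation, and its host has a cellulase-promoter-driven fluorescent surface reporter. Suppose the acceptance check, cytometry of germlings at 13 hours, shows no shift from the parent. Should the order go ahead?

Hypersecretors in this kind of pool can be indistinguishable from the parent as germlings, so an unshifted profile does not establish a failed build. Grow pool and marker-matched parent on cellulose for 72 hours, remove the walls enzymatically and profile the protoplasts, which can remain fluorescent. Sort any brighter subpopulation, regenerate it and verify secretion in flasks, since brightness can mislead. This route is workable but not demonstrably better than random selection. If overlap persists, harvest later, then assay random clones. Hold the order until those checks are complete.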